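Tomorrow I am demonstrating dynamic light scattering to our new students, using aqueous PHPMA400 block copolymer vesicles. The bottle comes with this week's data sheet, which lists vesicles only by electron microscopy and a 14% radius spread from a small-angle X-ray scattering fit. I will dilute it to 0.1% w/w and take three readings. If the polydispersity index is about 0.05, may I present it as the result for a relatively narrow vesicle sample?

A hasty rejection of that description would discard a sound example. A low polydispersity index misleads when it is the only evidence of uniformity, because in these aqueous dispersions a mixture of spheres and vesicles can give the same value. Your bottle's shape and width are already established independently: it contains only vesicles, and a 14% radius spread is relatively narrow. The reading would simply agree with those facts. Take your three measurements, average the diameter and index, and present the sample as relatively narrow.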